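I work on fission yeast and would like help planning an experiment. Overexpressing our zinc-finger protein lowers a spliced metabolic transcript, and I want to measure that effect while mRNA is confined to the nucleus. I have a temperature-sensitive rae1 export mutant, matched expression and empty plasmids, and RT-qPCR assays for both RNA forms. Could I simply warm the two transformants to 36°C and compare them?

That comparison could miss real repression. Confining mRNA to the nucleus exposes it to the exosome, which may empty your control of mature transcript before you measure it.

I would build a rae1 rrp6Δ double mutant, confirm that it grows at permissive temperature, and put both plasmids into it, both single mutants and wild type. The deletion is dispensable if your target stays plentiful under arrest alone.

Next, follow empty-vector cells for two hours after warming. Old cytoplasmic RNA declines roughly as 2^(−t/h), with t the elapsed time and h its half-life. Harvest as soon as most has gone, provided enough spliced RNA remains to quantify a severalfold reduction.

Normalise each form to a stable reference. For spliced RNA, divide the overexpression value by its matched empty-vector value and subtract from one. Do the same before warming to see how much repression was already present.

I am extrapolating from limited budding yeast evidence, on which labs disagree. Check for yourself that losing Rrp6 lifts the arrested control, that your protein brings it down, and that hybridisation still places the transcript in nuclei.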